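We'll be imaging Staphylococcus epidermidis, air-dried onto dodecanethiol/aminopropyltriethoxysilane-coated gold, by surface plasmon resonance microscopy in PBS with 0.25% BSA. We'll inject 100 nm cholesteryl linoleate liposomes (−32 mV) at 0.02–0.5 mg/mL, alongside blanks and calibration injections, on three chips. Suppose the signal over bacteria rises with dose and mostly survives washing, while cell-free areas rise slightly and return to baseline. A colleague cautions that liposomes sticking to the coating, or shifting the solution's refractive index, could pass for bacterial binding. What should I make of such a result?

Both of the colleague's mechanisms can produce a plasmon signal, but each predicts a pattern that can be checked on the same chip.

A bulk refractive index change would appear wherever solution reaches the sensing field and would vanish on washing. It should be no larger over bacteria, which displace some of that solution. At 0.5 mg/mL lipid, the shift is roughly 0.00007 refractive index units, which fits the slight, reversible background rise but cannot explain a retained signal.

Adsorption is plausible in principle, because negatively charged liposomes could bind amine groups or hydrophobic patches on the coating. To explain the result, however, it would have to be strong and persistent, and the cell-free areas would then retain signal too. Their return to baseline shows that little sticks to the exposed coating in the presence of BSA.

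The result therefore supports dose-dependent association of liposomes with the bacteria, largely stable over the wash period. Subtracting nearby cell-free signal and the blank injections, then comparing the post-wash response across doses, will quantify it. The conclusion applies to air-dried, immobilised cells, and does not by itself distinguish intact liposome attachment from fusion or lipid transfer.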